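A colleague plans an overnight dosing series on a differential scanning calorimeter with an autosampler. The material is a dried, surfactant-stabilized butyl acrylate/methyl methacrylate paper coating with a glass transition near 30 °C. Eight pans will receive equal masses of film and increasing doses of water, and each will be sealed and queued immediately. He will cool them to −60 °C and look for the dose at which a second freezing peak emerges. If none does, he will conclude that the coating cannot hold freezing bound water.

The water that a dried film of this kind binds depends on how long the two have been in contact, and uptake takes days. Film that is wetted in the pan and scanned promptly gives no freezing bound water peak all the way to −60 °C. Film that has spent a week immersed gives one near −45 °C.

The proposed series varies the dose while keeping every contact time short. A whole tray of negative scans would therefore not justify his conclusion, because all the pans share the same weakness. Nor would it help to program a few homogenizing cycles. Any totals he calculated would suffer too, as prompt scans put bound water roughly 15–50% below its value after a week's soak.

I recommend rebuilding the run around immersed samples.

1. Label the pieces and take their dry weights.
2. Cover them with excess water for about a week. Include extras to be weighed daily.
3. Reweigh each sample as it goes into its pan, and seal the pan hermetically for its wait in the queue. The weight gained is its total water.
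4. Keep the planned lower limit, scanning between −60 and 60 °C at 5 °C/min.
5. Evaluate the cooling segments. Assign the peak near −20 °C to free water and the peak near −45 °C to freezing bound water.
6. Obtain the free-water mass from the heat released in its peak and the heat of freezing per gram at that temperature. Total water less this mass is total bound water.
7. Enter the soak time beside every result. If the extras are still gaining weight, note that the coating had not reached equilibrium.

The autosampler can still do the scanning unattended, so the change mainly costs waiting time. He should move his booking back a week and start the immersion now.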